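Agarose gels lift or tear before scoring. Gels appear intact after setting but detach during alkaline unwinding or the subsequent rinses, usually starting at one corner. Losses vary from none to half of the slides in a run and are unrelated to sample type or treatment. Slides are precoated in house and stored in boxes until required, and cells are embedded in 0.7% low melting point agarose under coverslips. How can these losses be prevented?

The likeliest cause is a poorly bonded precoat, from greasy glass, incomplete drying or damp storage. Clean slides in ethanol, dip them in hot 1% normal melting point agarose in water, wipe the backs and dry them flat overnight, or at about 50°C until completely dry. Store them sealed with desiccant at room temperature and date each batch.

Lifting from one corner also suggests damage during coverslip removal. Set gels for 10 minutes at 4°C, then slide the coverslip gently sideways. Use about 70 to 80 µl per 22 mm square coverslip and keep the gel entirely on the coated area. Solution changes can finish off a loosened edge, so keep lysis and alkali cold, lower slides in flat and never pour directly over them.

To find the cause, take cell-free gels through the full procedure on six stored and six freshly coated, fully dried slides. Losses only on stored slides implicate storage or that batch. If both fail, check handling and try another lot of glass. If gels mainly tear, make fresh low melting point agarose and check that adding cells isn't diluting it below 0.7%.

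Should losses continue, switch to commercial comet slides or the hydrophilic side of GelBond film.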